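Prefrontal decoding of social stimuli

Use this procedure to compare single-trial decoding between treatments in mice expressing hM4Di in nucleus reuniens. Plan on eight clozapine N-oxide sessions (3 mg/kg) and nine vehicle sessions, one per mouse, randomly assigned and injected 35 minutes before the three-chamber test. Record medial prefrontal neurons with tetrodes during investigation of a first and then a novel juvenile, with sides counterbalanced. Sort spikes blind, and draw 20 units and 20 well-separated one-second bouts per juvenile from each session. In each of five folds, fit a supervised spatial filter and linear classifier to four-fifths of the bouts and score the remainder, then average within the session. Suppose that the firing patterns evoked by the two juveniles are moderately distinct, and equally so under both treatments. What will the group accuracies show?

A supervised filter can find convincing separation in noise, especially with 20 units and only 32 training bouts. If it saw the test bouts, accuracy would be inflated, and not necessarily equally in the two groups. Here, however, both filter and classifier are fitted within each training fold, so fitting noise costs held-out accuracy instead of adding to it. Unit and bout counts are also matched, so that cost should be similar when the patterns are equally distinct relative to their variability. Having eight sessions against nine affects precision without shifting either mean.

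The error that might not cancel is time. Because the juveniles are encountered in sequence, slow changes in firing or electrode position can help to identify them, and counterbalancing sides doesn't remove this. To create a treatment difference, though, drift would have to be substantially greater under clozapine N-oxide. By 35 minutes its effect should be well established and fairly steady across a short test, while electrode drift should be similar in randomly assigned groups. Spacing the bouts also limits leakage between neighbouring samples. Drift might lift both accuracies a little, but it is unlikely to separate them. Decoding early versus late bouts with the same juvenile would show how much is present.

I expect both groups to decode above the 50% chance level, short of ceiling, with no systematic difference. As a rough guide, moderate separation might give 65–75%, although the exact level depends on the patterns. Forty bouts give each session a sampling error of roughly seven percentage points, so a gap of about four or five points between group means would be unremarkable. The procedure is suitable as it stands for making this comparison.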